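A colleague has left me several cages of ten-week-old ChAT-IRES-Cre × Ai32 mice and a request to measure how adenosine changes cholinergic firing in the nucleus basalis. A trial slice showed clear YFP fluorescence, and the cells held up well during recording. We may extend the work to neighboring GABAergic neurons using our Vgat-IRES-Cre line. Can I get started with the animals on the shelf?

Probably I can, once I have stained some. Brightness cannot establish identity, because a cross retains the mark of Cre expression from any age. Still, ChAT crosses generally label almost exclusively cholinergic cells here, and adult virus would be unlikely to improve on that.

Some labs see off-target labeling, so I will test our particular combination. I will stain nucleus basalis sections for ChAT, count cells positive for both ChAT and YFP, and divide by all YFP-positive cells. At 95% or above, I will proceed. An occasional Ai32 animal, perhaps one in twenty, has obvious off-target expression, so I must look at every mouse and remove those. Switching to virus would not spare me the staining.

The GABAergic extension needs a different plan. Crossing Vgat-IRES-Cre to a reporter can label most of the cholinergic population too, blurring any difference in adenosine responses. For those recordings, I will inject about 30 nl of AAV carrying hSyn-DIO-mCherry into adults, allow four weeks, and verify the label by Vgat in situ hybridization before patching.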